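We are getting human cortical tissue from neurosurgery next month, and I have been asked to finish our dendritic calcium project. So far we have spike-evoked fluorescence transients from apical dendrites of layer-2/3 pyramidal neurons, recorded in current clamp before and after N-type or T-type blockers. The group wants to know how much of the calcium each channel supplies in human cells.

A quick 1 − drug/control would credit the blocked channel with any calcium change caused by a reshaped spike. In mouse layer-5 proximal dendrites, ML218 plus NNC 55-0396 makes the spike smaller, probably inflating the T-type estimate. N-type block there weakens BK potassium current, lengthening the spike and boosting calcium.

I can't borrow a correction from mice. N-type block may lower calcium in human dendrites, but that evidence is thin, and a decrease doesn't show that the spike held steady. Results also conflict between labs, so I have to check this tissue directly.

I'll reserve slices for 20 kHz voltage imaging at matching dendritic positions with identical drug delivery, aiming for 8–10 cells per blocker. After comparing amplitudes, I'll align peaks and subtract the traces. Early broadening or extra calcium means retesting with 1 μM iberiotoxin already present and calculating 1 − both/iberiotoxin, which applies under BK block. A smaller spike leaves the share unknown and calls for an unrelated blocker.

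If tissue runs out first, I'll report unranked drug-sensitive fractions and say that waveform changes may contribute.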